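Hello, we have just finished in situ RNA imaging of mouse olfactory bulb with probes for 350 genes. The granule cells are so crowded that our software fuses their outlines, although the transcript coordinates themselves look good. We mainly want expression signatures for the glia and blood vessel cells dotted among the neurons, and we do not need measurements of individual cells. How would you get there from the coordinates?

Pool transcripts into squares about 40 µm across, normalize with sctransform, and extract around 100 components by independent component analysis. Dispersed cells can still emerge as multigene signatures at that scale, while the seemingly natural choice of one square per cell can fragment signatures into single genes. Your tissue's lower limit may differ, so repeat at 10, 20, 30, 60 and 90 µm. For every component, tally genes loading at least three standard deviations from its mean. Find the width where tallies of one suddenly become common, and leave a good margin above it.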